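Matching a neural network to brain scans is meant to reveal which layer best resembles a region that responds to sound. The answer can hold across listeners yet change with the metric, because regression reweights the network's features and similarity analysis doesn't. So a result can replicate beautifully and still belong to the yardstick. Now take a sequencing problem.

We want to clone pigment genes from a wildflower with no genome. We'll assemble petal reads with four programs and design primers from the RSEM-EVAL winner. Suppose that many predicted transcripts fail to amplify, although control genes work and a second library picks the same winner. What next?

We would have changed the sample and kept the yardstick, which simply expresses its preferences again. The second library is another listener. We might go on blaming primers for transcripts that don't exist.

You need to know that RSEM-EVAL, size penalty notwithstanding, rewards completeness and tolerates duplication and misassembly. TransRate leans towards correctness, overlooks fragmentation, and can rank assemblers almost backwards from it. Experience differs between labs, so check by running both with identical reads and one length cutoff. Separately, count proteins spanned by single contigs and duplicated conserved genes with BUSCO. Since false transcripts are costly here, weight TransRate more among adequately complete candidates. Even its favourite can contain false joins, so inspect contigs matching unrelated proteins before ordering new primers.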